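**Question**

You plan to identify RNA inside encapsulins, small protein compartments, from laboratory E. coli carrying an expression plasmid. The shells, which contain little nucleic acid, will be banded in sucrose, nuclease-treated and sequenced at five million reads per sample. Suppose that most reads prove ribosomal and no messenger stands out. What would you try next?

**Model answer**

The design equates being collected together with being inside. When true incorporation is scarce, bystanders can supply most of the signal. In epithelial cultures, rare reporter-positive cells may just be lying on the sheet, yet flow cytometry counts them as members.

Here the bystanders would be cellular complexes sedimenting with the shells. Deeper sequencing would still count their RNA, exaggerating packaging.

In reovirus work, cellular RNA outlasts organic extraction, CsCl and benzonase without capsids, so ribosomal reads cannot establish capture. For encapsulins this is a suspicion to test. I would process equal numbers of empty-vector cells identically, in triplicate, and collect the same gradient position. I would shortlist only RNAs enriched over that fraction, then check them and rRNA by RT-qPCR on equal volumes.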